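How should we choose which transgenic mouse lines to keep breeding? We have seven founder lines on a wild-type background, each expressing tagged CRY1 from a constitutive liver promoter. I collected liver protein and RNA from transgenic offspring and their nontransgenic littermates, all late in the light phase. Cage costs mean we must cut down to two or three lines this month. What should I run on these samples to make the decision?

The customary move is to blot for total CRY1 and retire lines that fail to exceed their littermates, but that could cost you a line that works. Constant CRY1 dampens transcription of native Cry1 and of the Per genes, whose products slow CRY1 breakdown. The combined protein can sink below normal while the message is many times higher and targets are more firmly repressed. Don't use the total even to narrow the field.

Ask first whether a tag antibody detects any full-length product. In every line where it does, measure Dbp mRNA against time-matched littermates, using 2^(−ΔΔCt) and a stable reference gene outside glycolysis. Your collection time helps, because Dbp is normally high then. Favor lines in which it falls consistently by more than the variation among control animals. Reduced native CRY1, reduced PER1 and PER2, and increased BMAL1 strengthen the case.

Support for the fall in total protein is slim and comes from cultured cells, so your livers may differ. Quantifying both CRY1 bands will tell you, but let repression decide which lines you breed.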